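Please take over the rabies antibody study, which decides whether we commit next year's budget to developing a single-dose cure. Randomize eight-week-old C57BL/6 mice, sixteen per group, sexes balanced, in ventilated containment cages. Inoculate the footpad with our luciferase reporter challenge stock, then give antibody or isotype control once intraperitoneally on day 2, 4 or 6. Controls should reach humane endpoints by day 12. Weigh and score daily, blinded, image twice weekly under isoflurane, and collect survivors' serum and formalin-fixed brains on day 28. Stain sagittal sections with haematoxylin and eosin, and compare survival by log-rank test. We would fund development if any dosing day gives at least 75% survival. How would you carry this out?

What would a surviving mouse actually prove here? After footpad inoculation, rabies takes time to travel through peripheral nerves and spinal cord to the brain. Antibody given on day 2 could intercept it before brain infection is established. That would be post-exposure prophylaxis, which existing antibodies already provide, whereas a cure must work behind the blood-brain barrier. Because any dosing day can trigger funding, the easiest arm could commit the budget.

I cannot assume that day 6 solves this. A reporter insert may slow the virus, and control endpoints by day 12 do not date brain invasion. Twice-weekly imaging helps, but it may miss the dosing days, and black fur and skull obscure weak signals.

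Survival also differs from clearance. Antibody could suppress infection through day 28, with relapse as it wanes, although results on such relapse differ between laboratories. Haematoxylin and eosin cannot exclude persistent virus, lost luminescence may reflect low levels or reporter loss, and serum neutralization may simply measure the injected antibody. Fixing every brain rules out testing for live virus.

The remaining choices trouble me little. Intraperitoneal dosing gives good systemic exposure, isotype controls share the anaesthesia, and sixteen per group should reveal a large survival effect.

I would run the study with two changes. First, I would count 75% survival towards funding only for a dosing day when brain infection is confirmed in parallel mice killed that day, with the daily scores showing whether any claim extends to symptomatic disease. Second, I would require evidence of lasting clearance, following survivors to roughly day 90 and reserving unfixed half-brains and spinal cord for viral RNA testing and virus isolation, since residual RNA alone need not mean live infection. I am quite confident that the original rule carries a serious risk of funding prophylaxis or temporary suppression as a cure.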